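To measure mobility in a membrane, microscopists bleach a fluorescent patch and wait for it to brighten again. Links between adhering membranes may show no recovery, and yet move aside intact when an osmotic shock opens blisters among them. Bleaching probes only thermal jostling, whereas a blister pushes much harder.

Cell sorting can also sell its subjects short. Variants of the fungus Trichoderma with better protein processing may look like their parent as germlings, but become distinguishable after days of induction. Processing probably becomes a bottleneck only at high output. In each case, a lightly loaded system keeps a capacity hidden.

**Worked case.**

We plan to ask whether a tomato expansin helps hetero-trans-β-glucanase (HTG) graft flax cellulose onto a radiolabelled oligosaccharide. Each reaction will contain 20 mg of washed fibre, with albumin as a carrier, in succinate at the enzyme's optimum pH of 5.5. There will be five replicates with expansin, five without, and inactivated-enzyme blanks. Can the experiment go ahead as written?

A general question is being put to a single condition, chosen because it suits the enzyme. Where nothing is struggling, assistance may leave no trace. The optimal buffer corresponds to the undisturbed membrane or the young germling, and the expansin's contribution to the hidden capacity. If HTG gains access to cellulose unaided at its optimum, which is unproven, we could mistake a redundant helper for an inactive one.

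With the bacterial expansin EXLX1, enhancement does fade to insignificance at 5.5, while being greatest at 4.5 and moderate at 6–6.8. The variable to explore is thus pH, rather than force or time. Tomato expansin on flax may behave differently, so simply moving to 4.5 is not enough. Run at least triplicates with and without it at 4.5, 5.5, 6.0 and 6.8, verifying each pH in a mock mixture. Keep incorporation linear, and assess enhancement separately at each value.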